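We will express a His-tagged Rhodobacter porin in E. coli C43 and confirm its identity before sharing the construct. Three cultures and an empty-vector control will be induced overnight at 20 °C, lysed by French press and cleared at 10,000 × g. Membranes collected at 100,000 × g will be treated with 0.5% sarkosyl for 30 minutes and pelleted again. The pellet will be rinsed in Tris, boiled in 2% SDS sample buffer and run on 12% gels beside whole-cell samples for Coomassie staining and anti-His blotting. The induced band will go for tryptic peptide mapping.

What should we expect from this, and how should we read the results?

The likely result is an induced band near the predicted mass, probably 30 to 40 kDa, in all three cultures, with an anti-His signal that the empty vector lacks. If the porin reaches the outer membrane, it should be enriched in the sarkosyl pellet, and boiling should make it run as a monomer.

That pellet will also contain abundant host OmpF and OmpA of similar size, so Coomassie alone could mislead. The empty-vector lane and blot deal with this, and tryptic peptides should readily distinguish the Rhodobacter sequence. Some E. coli peptides in the excised band would be unsurprising.

Export is less certain, since a foreign porin may accumulate as inclusion bodies and be lost at 10,000 × g. The whole-cell lanes would still reveal it, so a strong signal there with a weak pellet signal would indicate poor recovery despite successful expression. Conversely, if the tag precedes a cleaved signal peptide, the blot could be blank while the protein is present. Peptide mapping does not depend on the tag and would resolve that case.

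The easiest mistake would be to treat sarkosyl insolubility as proof of correct assembly. Small aggregates can escape the first spin and sediment with the membranes, and boiled samples cannot distinguish them from folded trimers. That would matter for a claim about localisation or channel activity, but aggregated porin yields the same identifying peptides, so extra folding assays would not change your answer.

Go ahead as planned, cutting the band from whichever lane shows it best. A reproducible induced band with several unique peptides spread along the expected sequence is enough to share the construct, described as expressing the intended porin, with folding and membrane insertion untested.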